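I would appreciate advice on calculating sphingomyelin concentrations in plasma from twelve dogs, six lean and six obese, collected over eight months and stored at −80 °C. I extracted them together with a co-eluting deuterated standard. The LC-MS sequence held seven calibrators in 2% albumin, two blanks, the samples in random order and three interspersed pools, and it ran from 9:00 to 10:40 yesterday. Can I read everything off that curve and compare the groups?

Yes, use that one curve. Extra calibration becomes important when injections stretch over several plates or days, because a sphingolipid's ratio to its deuterated standard can change and leave the original slope out of date. Your entire sequence took a hundred minutes, so every sample already sits beside its calibrators. The eight months describe collection and have no bearing on instrument response.

Fit area ratio against concentration with 1/concentration weighting. For exploratory work, look for r² above 0.99 and at least six of the seven calibrators within 25% of their assigned values. Make the routine checks that the blanks are clean, the three pools agree and the samples fall inside the calibrated range. As albumin supplies an analyte-free matrix, each concentration is the ratio minus the intercept, all divided by the slope.

Then compare lean and obese dogs in the ordinary way, for example with Welch's t-test, and give the difference with its confidence interval. Expect a fairly wide interval with six animals per group. No further curves or time correction are needed.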